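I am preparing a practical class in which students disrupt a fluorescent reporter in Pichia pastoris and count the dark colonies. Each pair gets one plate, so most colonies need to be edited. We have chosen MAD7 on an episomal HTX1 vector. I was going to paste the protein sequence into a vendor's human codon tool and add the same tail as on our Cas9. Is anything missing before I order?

Change both the tail and the way you order. Cas9 usually carries an SV40 nuclear localization signal, which tends to leave MAD7 almost inactive in this yeast, so your students would see mostly bright colonies. Fuse the signal from the yeast's own Set7 protein to the C terminus instead. Then supply the exact DNA of a human-codon MAD7 validated with that signal, with vendor optimization switched off. A fresh version might edit most colonies or only a minority. Performance varies by target, so count a trial plate yourself before class.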